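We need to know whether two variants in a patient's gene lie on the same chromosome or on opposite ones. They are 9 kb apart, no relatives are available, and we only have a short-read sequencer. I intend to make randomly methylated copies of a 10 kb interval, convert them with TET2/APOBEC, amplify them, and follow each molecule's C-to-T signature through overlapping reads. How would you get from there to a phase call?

Your call depends on recovering marked molecules that span both variants, so plan around the PCR after conversion. Include 5-methyl-dCTP in it. At around 10 kb, standard dNTPs yield little or nothing from such templates, while reactions containing the methylated nucleotide amplify efficiently. The signatures are preserved because it still pairs with G.

Make the initial copies with 1:1 dCTP and 5-methyl-dCTP, and save an unconverted portion for sequencing. After conversion, use nested primers whose sites mostly escape conversion on one strand, and a uracil-reading long-range enzyme that accepts the modified nucleotide.

The benefit has only been noted in passing at one locus, and its cause is unknown. Pilot your interval by amplifying one converted sample with and without the additive, at equal total cytosine nucleotide and magnesium and under identical cycling. A 1:1 blend is merely a starting guess here.

Assemble reads by signature, restore the original bases with the unconverted data, and see which alleles share a molecule. The additive's effect on fidelity is open, so look for agreement among independently marked molecules. Sequence whichever reaction gives more full-length product, choosing standard dNTPs if they tie.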